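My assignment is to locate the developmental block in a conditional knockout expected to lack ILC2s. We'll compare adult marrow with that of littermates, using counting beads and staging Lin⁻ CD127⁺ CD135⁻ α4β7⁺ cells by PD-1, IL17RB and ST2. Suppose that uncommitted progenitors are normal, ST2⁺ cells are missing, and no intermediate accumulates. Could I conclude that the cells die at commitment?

That inference assumes I can see every stage, yet all must meet one fixed criterion before I classify them. Wherever real cases can lack the required property, being filtered out looks just like not existing. I remember that binding sites for weak drugs can be missed when acceptance depends on the drug displacing a labelling probe, perhaps because the pocket holds both.

My criterion is α4β7, which normally falls as IL17RB appears. Late committed precursors could accumulate below that boundary with little sign above it. I might then report death at commitment when the cells actually commit and stall before expressing ST2.

So I need to count that stage without an α4β7 gate. IL18Rα is a suitable marker because it persists through commitment and is lost only after ST2 appears. I'll count Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells per femur in both genotypes, also inspecting the IL18Rα⁻ fraction in case the mutation alters that marker. An excess of late precursors in the knockout would point to a block after commitment.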